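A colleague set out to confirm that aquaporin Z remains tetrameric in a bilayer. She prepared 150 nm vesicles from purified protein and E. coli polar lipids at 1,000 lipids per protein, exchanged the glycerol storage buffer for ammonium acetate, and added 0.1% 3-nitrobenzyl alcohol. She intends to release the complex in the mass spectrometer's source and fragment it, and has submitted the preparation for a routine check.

Her preparation is appropriate. Supercharger strength should follow the amount of lipid that must be dispersed. Cell-derived vesicles, with only about 30–50 lipids per protein, tend to aggregate and should need less help, which is when 5% glycerol becomes useful as a stabilizer and mild supercharger. Her lipids are bacterial, but she reconstituted the channel at 1,000 per protein. That makes these the lipid-rich proteoliposomes for which stronger agents are used. She should leave the glycerol out, keep the 0.1% 3-nitrobenzyl alcohol, and acquire as planned.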